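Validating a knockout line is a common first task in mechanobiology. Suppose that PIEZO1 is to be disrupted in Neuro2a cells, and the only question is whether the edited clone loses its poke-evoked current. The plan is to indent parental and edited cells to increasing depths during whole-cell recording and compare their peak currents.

Poking suits this task. It can overlook defective inactivation, so claims of normal kinetics call for pressure clamp and, since laboratories report differing results, a local comparison of both assays. Whether a current disappears, however, does not depend on how it decays.

Record both lines on the same days at the same voltage, and indent over the same range of depths from contact. Exclude unstable seals, subtract the baseline, and plot peak current against depth. When parental cells respond reliably and edited cells stay at baseline, conclude that the knockout removes the poke-evoked current.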